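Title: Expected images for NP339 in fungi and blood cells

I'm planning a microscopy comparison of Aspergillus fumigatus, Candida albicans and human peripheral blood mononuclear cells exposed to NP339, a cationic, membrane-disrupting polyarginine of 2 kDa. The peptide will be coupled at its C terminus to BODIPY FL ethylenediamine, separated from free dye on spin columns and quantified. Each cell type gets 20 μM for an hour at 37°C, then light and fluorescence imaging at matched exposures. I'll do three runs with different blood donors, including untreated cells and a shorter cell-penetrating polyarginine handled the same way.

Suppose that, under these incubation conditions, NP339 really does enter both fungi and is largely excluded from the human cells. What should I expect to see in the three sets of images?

Expect green fluorescence inside Aspergillus hyphae and Candida cells, possibly with bright margins and a granular or shrunken appearance by light microscopy. Blood cells from all three donors should look intact and nearly as dark as untreated cells, perhaps with faint endocytic spots in monocytes. The shorter polyarginine should label them, confirming that uptake is detectable.

A dye can alter a peptide's membrane interactions, but BODIPY FL is small and uncharged, and C-terminal coupling preserves the arginine side chains that drive binding. It might shift potency somewhat, but it is unlikely to reverse the selectivity, and all three cell types receive the same conjugate.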